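A faint electrical signal from the cochlea is easily mistaken for feeble hair cells. When two nearly equal tones are used to isolate one region, however, its cells produce currents that are out of phase. Healthy contributions largely erase one another at the electrode.

Bacteria near an inhibitory antibiotic dose can similarly seem untouched. Their individual light-scattering spectra move in opposite directions or stay put, leaving an average that suggests resistance. Both measurements lose strong responses by summing unlike contributions.

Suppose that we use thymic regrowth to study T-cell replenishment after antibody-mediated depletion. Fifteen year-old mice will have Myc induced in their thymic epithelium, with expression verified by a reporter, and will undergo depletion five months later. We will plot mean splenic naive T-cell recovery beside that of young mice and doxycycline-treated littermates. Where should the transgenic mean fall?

This figure also merges contributors that may disagree, and it can show their full response only if all respond together. Each mouse corresponds to one cell above, although here the nonresponders merely dilute. Only about a third of induced mice regain youthful thymic cellularity, an approximate and unexplained rate, while the rest stay aged despite equal reporter expression. Expect a mean nearer the littermates, showing perhaps a third of whatever advantage regrowth confers.

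To measure that advantage in fifteen responders, induce at least 45 mice. Establish an ultrasound cutoff against thymic cell counts in undepleted animals, and classify the cohort shortly before depletion. Plot enlarged transgenics, unenlarged transgenics and each control group separately.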